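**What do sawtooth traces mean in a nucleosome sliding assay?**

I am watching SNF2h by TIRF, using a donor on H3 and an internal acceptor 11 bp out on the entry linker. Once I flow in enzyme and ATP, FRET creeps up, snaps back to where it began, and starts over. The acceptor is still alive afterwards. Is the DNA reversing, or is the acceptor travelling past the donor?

Sawteeth can arise when DNA is pulled inward, the dye resists entering the core, and the DNA slips back. They can also come from binding alone, which may give around half the climb and just as many resets. Repeated snaps to baseline favour slipping over onward travel, but shape cannot identify the cause.

Start with a native sliding gel of your exact substrate, an unlabelled version and an exit-labelled version, keeping linkers and conditions equal. Compare band positions and product as a fraction of total nucleosome signal. If yours lags, describe the resets as possible dye-induced failures, and measure stepping with an exit dye and a long entry linker.

Then image without enzyme, with enzyme only, with enzyme plus a non-hydrolysable analogue, and with enzyme plus ATP. Compare peaks and reset frequencies in one labelling class, discarding blinks and bleaches. Assign only the surplus to hydrolysis.

The evidence for dye interference is slim and reports disagree, so test it with SNF2h. Normal sliding and ATP-dependent resets would leave both your explanations open.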